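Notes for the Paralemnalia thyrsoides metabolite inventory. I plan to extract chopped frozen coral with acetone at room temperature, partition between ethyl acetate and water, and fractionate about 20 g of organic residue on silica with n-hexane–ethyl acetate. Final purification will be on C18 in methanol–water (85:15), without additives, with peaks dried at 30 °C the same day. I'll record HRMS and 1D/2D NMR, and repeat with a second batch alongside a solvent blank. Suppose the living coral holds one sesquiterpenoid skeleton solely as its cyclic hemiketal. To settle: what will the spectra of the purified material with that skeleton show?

The step to think about is the C18 run, since methanol can turn a hemiketal into its methyl ketal. That exchange goes through an oxocarbenium ion and normally needs acid, with heat or long standing helping it along. Here, extraction and silica fractionation are methanol-free, so any acids from the crude extract should largely be gone before methanol is introduced. The eluent has no added acid and contains 15% water, and contact lasts only hours at 30 °C or below. Appreciable conversion would take an unusually reactive hemiketal, and nothing here suggests one.

HRMS should therefore give the hemiketal's formula, probably as [M+Na]+, perhaps with a water-loss ion. The carbon spectrum should show a nonprotonated, doubly oxygenated carbon at roughly 95–110 ppm, placed in the ring by HMBC. An exchangeable OH may be visible in a dry aprotic solvent. I expect no added CH2 in the formula and no ketal methoxy signal near 3.2–3.4 ppm correlating with that carbon.

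The spectra from both batches should show the natural cyclic hemiketal.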